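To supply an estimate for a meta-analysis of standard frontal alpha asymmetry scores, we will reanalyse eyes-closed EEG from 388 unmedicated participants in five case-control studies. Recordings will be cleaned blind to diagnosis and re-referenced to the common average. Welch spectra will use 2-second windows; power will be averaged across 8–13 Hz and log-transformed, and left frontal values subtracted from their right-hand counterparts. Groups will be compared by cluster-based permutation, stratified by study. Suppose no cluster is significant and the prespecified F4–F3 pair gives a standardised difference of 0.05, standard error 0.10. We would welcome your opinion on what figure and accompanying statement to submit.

Averaging over 8–13 Hz and subtracting mirror-image electrodes could dilute an asymmetry confined to a narrow frequency range or positioned differently in each hemisphere. That would matter for a claim that the groups have no hemispheric differences at all. However, these steps define the standard score that the meta-analysis is pooling, so your estimate measures exactly what is wanted.

Submit the F4–F3 standardised difference of 0.05, with standard error 0.10 and 95% confidence interval −0.15 to 0.25. A suitable statement is: "In 388 unmedicated participants from five studies, standard frontal alpha asymmetry (eyes closed, average reference, log right minus log left) showed no detectable case-control difference and no significant clusters. The interval is compatible with at most a small effect."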